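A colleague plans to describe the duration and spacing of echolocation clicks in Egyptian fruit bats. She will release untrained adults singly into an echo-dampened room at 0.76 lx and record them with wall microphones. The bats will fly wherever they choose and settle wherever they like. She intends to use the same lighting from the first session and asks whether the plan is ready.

The combination of naive bats and near darkness deserves a second look, because it causes trouble when the animals must learn to land reliably on one fixed perch. Started at 0.76 lx, they fall short of 80% success even after some 100 trials. For that task, one trains them to criterion at 28 lx, gives further lit practice, and retrains in dim light with the perch in the same position.

Her bats, however, choose their own routes and resting places. They have no target to learn and no landing score to achieve, and they produce clicks in flight without being taught. A recording is usable wherever the animal ends up. A lit training stage would add handling and time while preparing the bats for a task they will never perform.

The ordinary recording checks are enough. She should measure the light level, set microphone gain to avoid clipping, and note which bat produced each file. The plan is sound, and she should record at 0.76 lx from the first session.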